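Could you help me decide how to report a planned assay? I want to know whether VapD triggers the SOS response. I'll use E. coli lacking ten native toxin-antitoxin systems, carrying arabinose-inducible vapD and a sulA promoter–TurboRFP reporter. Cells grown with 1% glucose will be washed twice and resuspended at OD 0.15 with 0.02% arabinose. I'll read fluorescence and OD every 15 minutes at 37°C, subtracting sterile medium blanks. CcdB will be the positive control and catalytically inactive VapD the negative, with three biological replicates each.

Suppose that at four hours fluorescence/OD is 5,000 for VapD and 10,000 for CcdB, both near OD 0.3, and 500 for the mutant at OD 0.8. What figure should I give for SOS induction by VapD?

Your signal starts at the sulA promoter, so I'd first ask whether any growth-arresting protein could switch it on through general stress. That promoter is repressed by LexA, whose cleavage requires RecA assembled on single-stranded DNA. Arrest alone is unlikely to derepress it tenfold within four hours, and your inactive mutant controls for the burden of overproduction.

Next, TurboRFP is translated, matures and persists, being lost mainly through dilution by growth. Arrested cells could therefore look brighter without induction. Multiplying back by OD, however, gives total signals of 1,500 for VapD, 3,000 for CcdB and 400 for the mutant. Even the mutant's entire output packed into OD 0.3 would give only about 1,300 per OD, well short of 5,000. Your VapD culture made nearly four times as much signal with far less biomass, which dilution and maturation lag are unlikely to explain.

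I'd report that VapD triggers SOS, with about tenfold higher sulA reporter fluorescence/OD than inactive VapD at four hours, roughly half the CcdB level (twentyfold). Show the growth and fluorescence curves alongside, since the figure describes accumulated reporter rather than an exact transcription rate.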